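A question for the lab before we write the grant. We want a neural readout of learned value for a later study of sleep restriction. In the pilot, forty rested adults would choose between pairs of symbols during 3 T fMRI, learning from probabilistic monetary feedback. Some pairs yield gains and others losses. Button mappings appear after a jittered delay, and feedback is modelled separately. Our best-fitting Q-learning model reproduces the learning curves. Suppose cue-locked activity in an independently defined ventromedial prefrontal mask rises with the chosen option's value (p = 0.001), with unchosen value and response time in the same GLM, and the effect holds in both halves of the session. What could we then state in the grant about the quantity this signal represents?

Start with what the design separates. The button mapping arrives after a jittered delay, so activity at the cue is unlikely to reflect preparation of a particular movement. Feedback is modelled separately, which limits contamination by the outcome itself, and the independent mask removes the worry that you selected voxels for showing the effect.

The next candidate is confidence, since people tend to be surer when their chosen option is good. Would your covariates remove it? Suppose the region followed nothing except confidence, and confidence grew with the gap between the options. With unchosen value held fixed, a higher chosen value means a wider gap, so chosen value would still get a positive coefficient. Response time would absorb only part of this, because it also varies with attention and movement, and the delayed mapping lets people decide before they can respond. The same pattern would appear in both halves of the session.

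So a confidence signal could produce everything you describe. That does not show that value is absent, and these facts cannot tell us how much each contributes. The distinction matters for your later study, since tired people might become more or less sure of values they have learned equally well.

I would state that the signal correlates with model-estimated chosen value, and that it could represent value, confidence in the choice, or both. Add a confidence rating after every choice and before feedback, then enter confidence and chosen value in one GLM, both z-scored and without serial orthogonalisation. Call it a value readout only if chosen value survives. I am confident that the present design cannot support the stronger claim.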